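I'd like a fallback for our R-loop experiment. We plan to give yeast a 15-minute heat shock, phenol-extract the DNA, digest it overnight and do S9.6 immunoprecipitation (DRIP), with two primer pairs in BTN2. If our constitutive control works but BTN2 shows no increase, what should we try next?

Your antibody arrives only after a long cleanup, and cleanups can carry off loosely anchored material. People staining Toxoplasma cysts meet this when prolonged detergent empties the cyst's border of a protein that belongs there. Your extraction could similarly deplete BTN2 hybrids while hardier control hybrids persist, leading you to abandon a real effect.

I can't be sure about BTN2, but DRIP can miss abruptly induced R-loops even with a good control, probably because they don't last unfixed. Go to R-ChIP. Express FLAG-tagged RNase H1, crosslink at culture temperature in 1% formaldehyde for 10 minutes before spinning down, and incubate the sonicated lysate overnight with anti-FLAG agarose. Believe a heat-induced increase only if it clears both heated empty-vector and intergenic backgrounds.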